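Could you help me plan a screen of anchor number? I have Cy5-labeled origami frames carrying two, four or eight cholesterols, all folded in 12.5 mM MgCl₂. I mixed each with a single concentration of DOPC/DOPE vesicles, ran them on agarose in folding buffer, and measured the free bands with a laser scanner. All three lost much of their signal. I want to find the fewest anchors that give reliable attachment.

The usual approach keeps magnesium in the assay to protect the origami, but magnesium also bridges DNA to zwitterionic headgroups. Your scanner cannot distinguish that adsorption from anchoring, so two cholesterols could look sufficient when they are not. Adding NaCl to the tubes is unreliable, because sodium disperses in the wells while magnesium arrives from the running buffer. Remove magnesium from every stage.

1. Fold an additional frame without cholesterol. Exchange all four designs into 50 mM HEPES, 500 mM NaCl, pH 7.6, using prerinsed 100 kDa filters. Give each five 400 µL washes at 1,500 × g for about two minutes per spin.
2. Verify folding by atomic force or electron microscopy. If the frames deteriorate, try more NaCl, then the least magnesium that preserves them, retesting the anchor-free frame each time.
3. Make fresh vesicles in the exchange buffer.
4. Titrate each anchored design with 0, 10, 25, 50, 250 and 500 µM lipid, and test the anchor-free frame at 0 and 500 µM. Start with 2–5 nM origami for one hour at room temperature, extending this if binding is still rising.
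5. Cast and run 1.5% agarose in magnesium-free 0.5× TAE (20 mM Tris, 10 mM acetic acid, 0.5 mM EDTA, pH 8.3). Apply about 65 V for 90 minutes in an ice-water bath.
6. Calculate the bound fraction as 1 − I/I₀, where I is the free-band signal with lipid and I₀ is that design's signal without lipid.

Rank the designs only if the anchor-free frame stays unshifted at 500 µM and binding shows up as a progressive shift of a defined band. The evidence is qualitative and varies between labs, so estimate your own artifact by repeating the anchor-free control with 10 mM MgCl₂ in the sample, gel and tank. If your eventual application needs magnesium, measure binding there separately.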